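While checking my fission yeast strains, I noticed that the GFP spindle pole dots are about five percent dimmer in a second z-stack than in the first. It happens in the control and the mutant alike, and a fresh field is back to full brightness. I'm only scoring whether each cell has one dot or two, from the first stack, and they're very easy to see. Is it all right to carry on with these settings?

Yes, carry on. A five percent drop that affects both strains and is confined to the imaged field is ordinary, mild photobleaching. You score bright dots from the first stack, so it won't change whether you count one or two.

Keep the settings the same for both strains, find and focus on cells in transmitted light, and move far enough between fields to avoid previously exposed cells. You would only need to reduce the power or exposure if you later move to time-lapse imaging, where the loss accumulates, or want precise intensity measurements.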